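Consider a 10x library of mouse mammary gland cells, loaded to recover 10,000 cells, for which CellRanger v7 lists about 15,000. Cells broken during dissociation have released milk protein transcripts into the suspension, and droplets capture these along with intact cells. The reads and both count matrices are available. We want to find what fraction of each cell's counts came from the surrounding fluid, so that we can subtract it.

The usual approach gives SoupX every called barcode, which assumes, sometimes wrongly, that each contains a cell.

Suppose some markers make up a share s of ambient RNA. A cluster that does not express them, with N total UMIs and contamination r, should contain m = r × N × s marker counts. Hence r = m / (N × s). Empty droplets contain only ambient RNA, so their m is about N × s and their r approaches one. This probably explains why admitting them can inflate the overall estimate severalfold and cause overcorrection.

Such droplets also hold little RNA, so they form a low peak on a log-UMI histogram. If that peak accompanies the surplus, use a trustworthy loading count to limit calls: 1.2 × 10,000 gives `--force-cells=12000`. Barcodes are admitted from highest count downward, so a surviving piece of the low peak shows that the cutoff has passed the good cells. Otherwise, raise it.

Then cut at this library's trough, keeping RNA-poor groups with their own markers, recluster, and estimate using the entire raw matrix. The factor 1.2 is a lightly tested convention, so vary it and check that r is stable.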